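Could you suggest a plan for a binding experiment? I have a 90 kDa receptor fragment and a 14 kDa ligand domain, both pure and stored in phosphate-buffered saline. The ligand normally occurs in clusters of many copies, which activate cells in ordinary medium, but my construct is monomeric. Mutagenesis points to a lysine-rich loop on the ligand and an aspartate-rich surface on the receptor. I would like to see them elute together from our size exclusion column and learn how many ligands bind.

What catches my eye is that one charged loop must now do the work of a whole cluster. Activity in medium may depend on avidity, and a lone contact can be so easily screened that it survives the column at 5 mM NaCl yet largely fails at 10 mM. A conventional 50 mM run would miss it.

Use 20 mM HEPES, 5 mM NaCl, pH 7.2, throughout, and dialyze both proteins into it. Leave the phosphate behind, since 20 mM phosphate alone supplies over 40 mM ionic strength. Incubate two ligands per receptor for five minutes on ice, and inject provided nothing aggregates.

Compare gels of the fractions with those from single-protein runs, looking for ligand that travels with receptor. Unbound ligand may never emerge, which is an acceptable loss but no sign of binding. Strip it off with high salt and re-equilibrate thoroughly.

Since those thresholds are thinly supported, follow with 10, 20, 50 and 150 mM NaCl. Finally, use native mass spectrometry near 5 mM ammonium acetate to exclude a resin artifact and count bound ligands. Relevance in cells needs its own test.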